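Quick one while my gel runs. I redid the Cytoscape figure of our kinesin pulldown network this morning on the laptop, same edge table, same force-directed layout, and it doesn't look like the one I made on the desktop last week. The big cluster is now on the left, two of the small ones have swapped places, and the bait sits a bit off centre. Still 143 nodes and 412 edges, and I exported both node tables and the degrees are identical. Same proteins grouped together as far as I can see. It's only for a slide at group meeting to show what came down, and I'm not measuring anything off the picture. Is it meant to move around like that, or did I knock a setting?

Yes, it's meant to move around, and nothing you describe suggests you knocked a setting. A force-directed layout pulls connected nodes together and pushes the others apart until they settle, and there are many about equally good ways to settle. Which one you get can depend on starting positions, node order and the Cytoscape version, so two machines often give different pictures.

Left and right carry no meaning, and the bait isn't pinned to the centre. With the same edge table, counts and degrees, you have the same network, so use whichever version reads better.

If you want to tidy it or keep it fixed:

- To get last week's picture back, save the desktop session as a .cys file and open it on the laptop without rerunning the layout. The session stores the node positions.
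- To make the bait obvious, drag it to the middle and give it its own colour or a larger size. Moving nodes by hand is fine.
- For the slide, export as PDF or SVG so it stays sharp, and label only the bait and the proteins you'll talk about, since 143 names won't be readable on a projector.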